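When a measured total includes an unwanted contribution that varies between groups, comparisons inherit the error.

Silicone sheets placed in tissue to sample pollutants also soak up fat, and the pollutants in that fat raise the reading. Organs differ in how much fat they give up, possibly because their fats differ in kind. Replication cannot remove this bias, so each sheet is weighed and corrected individually.

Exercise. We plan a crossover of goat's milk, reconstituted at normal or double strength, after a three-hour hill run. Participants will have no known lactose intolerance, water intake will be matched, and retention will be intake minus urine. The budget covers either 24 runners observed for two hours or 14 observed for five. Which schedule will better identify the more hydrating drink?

Solution. Before counting runners, ask what the endpoint contains. A figure obtained by difference includes every uncollected loss, and more replicates only make that inflated figure more precise. The drinks correspond to the organs, and stool water to the fat. Double strength is likely to gain more false credit. Unlike the fat, however, this contribution may not be available for weighing until hours later.

After hard exercise, concentrated milk drinks can be malabsorbed without any history of intolerance, and the stool losses can undo an advantage in urine. Goat's milk also contains lactose, so suspect the same and check. Choose five hours, because bowel symptoms can peak three to four hours into recovery, and add stool collection to both arms. Weigh each stool, dry a sample, and subtract its water from that runner's balance. Plot individual differences, since a few runners with diarrhoea can determine the mean.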